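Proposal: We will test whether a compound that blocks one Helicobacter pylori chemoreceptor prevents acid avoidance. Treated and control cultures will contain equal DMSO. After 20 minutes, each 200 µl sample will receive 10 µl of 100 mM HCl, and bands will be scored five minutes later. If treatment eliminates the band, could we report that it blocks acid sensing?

Review: Solvent effects are an obvious concern, but the matched DMSO covers them.

The design blocks one input and observes only the eventual outcome. Parallel inputs can keep a function going unseen, as when tubules continue emptying the Golgi after a sorting factor is disabled. Here, other receptors may preserve escape, so even an effective blocker could look inactive.

A lost band would be no safer to interpret. This dose can acidify the entire sample, probably explaining why genetically bandless cells can still flee gradients. Salt controls would miss that, and you might announce acid blindness falsely.

Report only impaired banding after bulk acidification. To test sensing, film the first 30 seconds near a needle emitting 25–100 mM HCl at approximately 0.4 picolitres per minute, leaving overall pH unchanged. Treat wild type and strains lacking the other receptors, singly and together, with combined deletions that include the target as references.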